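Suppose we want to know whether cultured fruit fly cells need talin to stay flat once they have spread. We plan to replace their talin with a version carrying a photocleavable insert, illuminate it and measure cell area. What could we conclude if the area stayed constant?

Collapse requires both disconnection and a load that nothing else carries. Inferring dispensability from constant area therefore assumes that light disconnected a loaded protein. That assumption needs checking: in fibroblast talin, PhoCl inserts give no collapse under intense violet light, whereas AsLOV2-Zdk2 often gives collapse within tens of seconds under weak blue pulses.

So bridge split fly talin with AsLOV2(V416L) and Zdk2, verify that it holds in darkness, and pulse at 458 nm beside a light-insensitive control. Conclude dispensability only once differently colored halves separate and mechanically stressed cells stay flat.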